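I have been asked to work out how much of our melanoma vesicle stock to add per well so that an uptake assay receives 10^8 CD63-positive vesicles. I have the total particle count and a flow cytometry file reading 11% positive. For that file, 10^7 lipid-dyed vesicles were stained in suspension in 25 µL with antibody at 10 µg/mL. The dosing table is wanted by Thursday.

The total dose is 10^8 divided by the positive fraction, so any undercount becomes an overdose. That makes me wary of the 25 µL stain. So small a reaction can report roughly a quarter of the CD63 positivity seen in 100 µL, even with antibody in calculated excess. Doubling the concentration may change nothing, and healthy CD81 or CD9 readings would not reassure me, since those can be indifferent to volume.

Before dividing, I will restain the stock in 25 and 100 µL, crossing 2.5–20 µg/mL antibody with 2.5 × 10^6 to 10^7 vesicles. Each tube gets 45 minutes of mixing in the dark at room temperature, a 300 kDa filter wash, and a gate from an isotype at matching concentration. I will take the fraction from a condition where extra volume, extra antibody and fewer vesicles all stop increasing it.

The evidence for this effect comes from one cell line and one CD63 antibody, so my tubes must decide. If positivity is still climbing at 100 µL, I will mark the dose as provisional.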